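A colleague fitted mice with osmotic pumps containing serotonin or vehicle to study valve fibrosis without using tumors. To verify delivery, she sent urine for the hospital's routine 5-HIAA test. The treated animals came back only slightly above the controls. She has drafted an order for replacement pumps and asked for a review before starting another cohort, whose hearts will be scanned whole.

Most people would replace the pumps or raise the dose. Both moves assume that extra serotonin must appear as extra 5-HIAA. In mice with serotonin-producing liver tumors, however, that metabolite can stay close to baseline despite valve remodeling, while urinary serotonin rises severalfold. Clearance by glucuronidation is a possible, untested explanation. Her result therefore cannot establish pump failure, and she should measure serotonin itself.

Reports from different laboratories are mixed, and an infusion may not behave like a tumor, so she should run the following as a pilot with 5-HIAA alongside.

1. House treated and vehicle mice individually in metabolic cages for their final 24 hours, and freeze the urine promptly.
2. Thaw the samples, centrifuge at 2,000 × g for ten minutes at 4°C, and bring them to pH 2–3.
3. Use vehicle urine to establish the dilution and quantification limit, since only traces may be present.
4. Quantify unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative.
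5. Assay creatinine in each sample and calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].
6. Compare the treated mice with concurrent vehicle controls, and plot each value against that animal's valve volumes. Inspect the groups separately too, because a pooled correlation does not establish a dose response.

She should avoid settling the matter by cardiac puncture, which could tear the structures she plans to scan. For the main experiment, she should enroll about ten mice per group to finish with seven, and validate any cutoff in a further cohort.

If urinary serotonin is clearly raised, the pumps are delivering, even with unchanged 5-HIAA. If neither analyte rises, she has better grounds to examine the pumps and the stability of the solution. The order can wait until then.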